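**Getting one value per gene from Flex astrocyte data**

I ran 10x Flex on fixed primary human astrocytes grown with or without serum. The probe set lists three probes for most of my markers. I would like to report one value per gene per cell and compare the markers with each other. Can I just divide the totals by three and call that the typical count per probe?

**Best answer**

That number may describe none of the three. Within a gene, the best probe can collect over a hundred times the counts of the worst, and high expression is no protection. If one probe does all the work, your division gives a third of its signal, while a marker with three similar probes keeps its full per-probe value. Binding, ligation, accessibility and isoforms are possible explanations, but they remain untested.

Look at the actual split before choosing a denominator.

1. Read in the raw probe-by-barcode matrix and discard barcodes that are not real cells.
2. Put the serum and serum-free cells together, and work out each probe's average count. Leave the zeros in.
3. Divide that average by the highest one for the gene to get r. If you want each probe's contribution, divide by the sum of the gene's averages instead. Neither ratio is dependable for a barely detected marker.
4. Make a histogram of r and exclude probes under 0.2. The cutoff is only a working choice, so rerun with 0.1 and 0.3.
5. Within each cell, add up a gene's remaining probes and divide by how many remain. Then normalize.

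See how many probes you kept. About two per gene is a reasonable expectation, although the evidence is limited and you should not tune toward it. If you have several sequencing runs, give them all the same retained set to avoid artificial batch effects.

The loudest probe could also be binding something else, so check that it marks the cells it should. A quiet probe might matter in a rare cluster, so check those too.

Lastly, see whether your conclusions match those from the standard totals. This procedure has no proven accuracy benefit and will not give absolute abundance. For the effect of serum on a single gene, totals are usually fine because steady probe efficiency mostly cancels. Use them as well for any model that cannot accept fractional counts.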